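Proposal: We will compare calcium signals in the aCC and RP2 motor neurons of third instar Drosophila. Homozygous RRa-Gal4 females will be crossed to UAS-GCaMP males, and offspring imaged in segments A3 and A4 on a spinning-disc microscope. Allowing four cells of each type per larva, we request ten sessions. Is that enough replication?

Review: The arithmetic assumes that every intended cell will express the sensor. Coverage often varies by subtype, so the usable sample can be much smaller than the nominal one. Cultured cells given several plasmids pose a similar problem: many express only some, and experiments must be sized on those expressing all.

Here the shortfall would probably be in RP2. More sessions might supply only more aCC recordings, while dim RP2 cells could be misread as quiet.

In third instars, a single RRa-Gal4 driver-GFP chromosome can reveal just aCC, on muscle 1, with RP2 appearing on muscles 2, 9 and 10 when there are two. All your offspring will have one driver copy. Findings vary between labs, and GCaMP may behave differently, so run a pilot. Build a stock carrying both sensor and homozygous driver, cross it to the driver stock, and compare these larvae with your outcross. Stain for GFP and the neuronal marker HRP, count the hemisegments with labelled RP2 terminals, and calculate the sessions from that fraction.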